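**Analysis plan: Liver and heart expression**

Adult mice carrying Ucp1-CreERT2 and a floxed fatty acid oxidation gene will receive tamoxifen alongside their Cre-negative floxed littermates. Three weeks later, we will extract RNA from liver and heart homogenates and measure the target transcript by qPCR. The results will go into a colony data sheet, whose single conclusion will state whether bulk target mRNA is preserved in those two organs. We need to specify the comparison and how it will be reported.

The scope of the conclusion determines the design. A short organ panel falls short when it is used to call a driver tissue-specific or to assign a whole-body phenotype to one tissue. Ucp1-CreERT2 mice carrying Ai9 can show recombination in a few choroid plexus cells, which such panels can omit, although deletion of floxed targets there is not established. Our data sheet concerns bulk mRNA in two named organs, and we will sample both directly. No reporter cross is needed.

1. We will use an efficiency-checked assay within the floxed region, with no-template and no-reverse-transcriptase controls.
2. We will average technical replicates and treat each mouse as one observation.
3. For each organ, ΔCt will be the target Ct minus the mean Ct of stable reference genes.
4. ΔΔCt will be the Cre-positive mean ΔCt minus the Cre-negative mean. With near-doubling per cycle, relative expression is 2^(−ΔΔCt).

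We will report each ratio with its confidence interval and describe bulk mRNA as preserved where that interval excludes a loss greater than our prespecified margin.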